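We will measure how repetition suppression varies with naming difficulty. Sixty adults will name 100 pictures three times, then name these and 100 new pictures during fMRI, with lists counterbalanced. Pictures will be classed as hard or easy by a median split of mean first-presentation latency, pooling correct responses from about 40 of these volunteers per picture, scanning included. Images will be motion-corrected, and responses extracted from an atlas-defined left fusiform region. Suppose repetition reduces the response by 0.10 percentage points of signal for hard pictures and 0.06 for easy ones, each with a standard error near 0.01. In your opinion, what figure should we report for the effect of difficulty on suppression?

The step I would examine first is the classification, because the scanned responses help define the categories. A trial that happens to be slow could both raise the fusiform signal and push its picture into the hard group, inflating apparent suppression. However, each response supplies only about a fortieth of a picture's mean. As a rough illustration, with standard deviations of 150 ms between pictures and 250 ms between trials, noise in that mean is about 40 ms, or 7% of the variance between picture means. Only pictures near the median would change class, and the likely bias is a few thousandths of a point, far short of 0.04. The atlas region adds no selection bias.

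Speaking also moves the head and disturbs the magnetic field, which motion correction does not fully repair. To explain your result, though, that artefact would have to vary with both difficulty and repetition, and reach much of the size of the suppression itself. That is unlikely for brief naming responses averaged over a fusiform region. Counterbalancing takes care of fixed differences between the lists.

I would report 0.04 percentage points more suppression for hard than for easy pictures, alongside the values of 0.10 and 0.06. If the two estimates are independent, the standard error is about 0.014, giving a 95% interval of roughly 0.01 to 0.07. Calculate the final interval from each participant's hard-minus-easy difference, since positively correlated estimates will narrow it. No correction for circularity is needed.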